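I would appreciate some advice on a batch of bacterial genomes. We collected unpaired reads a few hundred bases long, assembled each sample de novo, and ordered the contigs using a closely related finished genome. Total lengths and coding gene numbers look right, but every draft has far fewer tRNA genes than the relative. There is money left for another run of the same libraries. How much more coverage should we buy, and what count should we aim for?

Hold off on that run. The shortfall probably reflects read length, which extra coverage leaves unchanged. Contigs stop at rRNA operons and long tandem tRNA arrays, and these loci often go missing altogether. They occupy so little DNA that genome length looks normal even with half the tRNAs gone.

First, count the finished relative's tRNAs with your own predictor. Deduct all those in rRNA operons and in repetitive arrays around a read long or longer. Do not leave one of each kind, because the arrays seldom collapse neatly to single copies. The remainder is your provisional target, though a few extra genes may survive.

Next, verify that the deducted loci match your contig ends. The loss varies with organism and pipeline, so set the final range around the median of several trusted, identically processed drafts, always scanning the same sequence set.

Finally, investigate any solitary tRNA absent from unique sequence, and judge depth by contig number. If you need the complete tRNA set, spend the money on reads that span the repeats.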